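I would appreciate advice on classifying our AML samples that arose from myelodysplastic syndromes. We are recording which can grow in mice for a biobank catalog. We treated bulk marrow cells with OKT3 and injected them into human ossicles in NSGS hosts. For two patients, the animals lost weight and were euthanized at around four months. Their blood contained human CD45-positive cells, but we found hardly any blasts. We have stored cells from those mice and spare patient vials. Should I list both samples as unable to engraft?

Listing them as failures could blame the leukemia for an experiment that ended too soon. Weight loss with human cells but few blasts suggests graft-versus-host disease. Brief OKT3 exposure may leave T cells uncontrolled when bulk cells go directly into an ossicle, and a slow graft may never get time to emerge.

First stain the stored cells for human CD45, CD3, CD33, CD34 and CD14. If T cells dominate, mark both samples as unresolved.

Then repeat by the intravenous route, which seeds ossicles comparably and needs no irradiation. Use implants aged 4–8 weeks. After 15–30 minutes with 1 µg OKT3 per million cells, give 0.4–1.0 million cells per animal without a wash. Follow clinical signs and monthly blood stains, aiming for 30 weeks within humane limits. Assess ossicles individually, require at least 1% human cells with those myeloid or progenitor markers, and confirm patient mutations.

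Some samples will still fail. The evidence is narrow and other groups have had mixed outcomes, so check that the repeat actually prevents CD3 expansion before classifying either.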